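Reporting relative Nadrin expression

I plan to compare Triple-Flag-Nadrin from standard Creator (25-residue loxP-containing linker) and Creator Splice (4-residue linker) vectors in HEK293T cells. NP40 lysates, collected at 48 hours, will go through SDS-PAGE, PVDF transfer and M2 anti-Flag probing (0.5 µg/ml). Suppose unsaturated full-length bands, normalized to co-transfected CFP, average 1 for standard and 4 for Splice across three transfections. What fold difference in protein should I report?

Your band measures M2 bound to Flag epitopes on protein that was extracted, ran at full length and stayed on the membrane. The question is whether equal amounts of Nadrin could give a fourfold difference in signal just because the linkers differ.

One possibility is that the linker changes detection. Antibody binding can depend on neighbouring residues, but both proteins carry the same Triple-Flag tag, and SDS denaturation removes most masking by folding. The extra 21 residues add only about 2 kDa to a large protein, which should hardly affect transfer. The long linker would have to remove three quarters of the signal per molecule to explain your result, which is implausible with the same repeated epitope intact. If abundance were really equal, I would expect bands of similar intensity with at most a slight shift in mobility.

Another possibility is unequal recovery, since Nadrin has a membrane-binding BAR domain and some may remain in the NP40 pellet. That domain is identical in both constructs, however, so the linker itself would have to change solubility drastically. If overexpression drove aggregation, it would tend to shrink the Splice advantage. Endogenous Nadrin has no Flag tag and cannot contribute, while any comigrating M2 background would be shared and would also pull the ratio towards 1. With unsaturated bands and CFP correcting for transfection and loading, none of this is likely to change the result much.

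Report approximately fourfold more full-length Triple-Flag-Nadrin from Creator Splice than from standard Creator, in NP40 lysates at 48 hours, normalized to CFP, with the spread across your three transfections. Attribute the difference to the vector as a whole, since splicing and the shorter linker change together.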